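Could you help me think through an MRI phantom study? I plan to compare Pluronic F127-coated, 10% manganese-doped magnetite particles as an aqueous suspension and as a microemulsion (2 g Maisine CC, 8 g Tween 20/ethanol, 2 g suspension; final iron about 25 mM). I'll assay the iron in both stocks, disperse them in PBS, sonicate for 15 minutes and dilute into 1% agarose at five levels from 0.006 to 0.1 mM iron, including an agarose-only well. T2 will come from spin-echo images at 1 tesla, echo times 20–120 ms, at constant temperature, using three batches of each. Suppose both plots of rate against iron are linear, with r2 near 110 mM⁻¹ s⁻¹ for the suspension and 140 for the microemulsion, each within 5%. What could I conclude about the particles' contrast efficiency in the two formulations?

Your two slopes differ by about 27%, comfortably beyond the stated uncertainty. At 0.1 mM iron, that means an extra 3 s⁻¹, which any artefact would have to supply.

The oil, Tween and ethanol rise in step with iron, so their own relaxation would enter the slope without being corrected by the agarose blank. However, your top well is a 250-fold dilution containing only about 0.3% excipients. That little liquid surfactant, oil and alcohol is unlikely to add more than a small fraction of the gap.

The excipients or sonication might also release manganese, which relaxes water but escapes your iron assay. With roughly 0.01 mM manganese in the top well and a free-ion r2 of roughly 60 to 100 mM⁻¹ s⁻¹, even complete release would contribute only about 1 s⁻¹. Partial release would give much less, especially with phosphate present to bind it.

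Finally, Tween and oil could displace F127 or gather particles into clusters, while dilution in PBS and warm agarose will reorganise the microemulsion. Clustering can readily change r2 this much, but that would be a real effect of formulation on contrast. Linear plots argue against the particles' state changing greatly across your dilutions.

You could conclude that the microemulsion-formulated particles give roughly a quarter more T2 relaxation per unit iron, as dispersed in agarose at 1 tesla, and that both preparations are effective T2 agents. This would not establish that the cores are more magnetic or that the original droplets survive. Sizing the diluted samples would help explain the gain.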